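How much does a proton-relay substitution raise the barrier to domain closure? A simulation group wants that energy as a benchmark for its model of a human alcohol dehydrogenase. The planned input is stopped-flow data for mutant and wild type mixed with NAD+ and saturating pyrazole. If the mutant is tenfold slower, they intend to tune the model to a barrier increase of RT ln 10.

The formula ΔΔG‡ = RT ln(kwild/kmutant) needs closure constants, so consider what the experiment times. In a simplified irreversible sequence, the enzyme closes (kc), binds trap T (kb), and completes the complex (kx). The mean times add:

1/k ≈ 1/kc + 1/(kb[T]) + 1/kx.

Saturation removes only the middle term:

1/klim ≈ 1/kc + 1/kx.

Exchanging kc and kx leaves this unchanged, so one plateau cannot identify the slow step. Changing the trap, however, can alter kx while kc must stay fixed.

In horse liver H51Q, a pyrazole-specific step dominates and mimics slow closure. That is unsettled for human enzymes, so the tenfold change starts out unassigned.

Measure both proteins over 2–20 mM pyrazole by absorbance and 4–30 mM trifluoroethanol by fluorescence, varying NAD+. Fit both step orders globally, requiring consistent constants before trapping. A defect in pyrazole's kx should largely vanish with a different, fast trap. On that outcome, discard RT ln 10 and give the simulators a model-dependent barrier change calculated from the fast trap's fitted closure constants.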